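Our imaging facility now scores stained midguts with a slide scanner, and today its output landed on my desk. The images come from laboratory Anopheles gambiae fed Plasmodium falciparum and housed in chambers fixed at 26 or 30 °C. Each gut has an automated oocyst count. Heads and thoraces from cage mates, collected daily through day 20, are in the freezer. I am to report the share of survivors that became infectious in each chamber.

Reporting the scanner's positive fraction would overstate infectiousness at 30 °C, perhaps sevenfold. However accurately oocysts are counted, most established infections at that temperature never reach the glands, whereas nearly all do at 26 °C.

I will run a sporozoite ELISA on the frozen heads and thoraces as a proxy for gland infection. For each chamber, the plateau gives my infectious share, and dividing it by oocyst prevalence gives conversion, a probability separate from establishment and speed. Evidence for the sevenfold gap is limited, so this also checks it in our colony.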